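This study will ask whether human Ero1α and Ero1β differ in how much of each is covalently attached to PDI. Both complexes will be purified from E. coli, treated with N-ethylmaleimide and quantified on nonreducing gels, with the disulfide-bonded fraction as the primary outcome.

Each wild-type percentage will be analyzed as a lower bound. These approximately 1:1 complexes migrate only about 15% linked, whereas replacing PDI's resolving Cys400 with alanine gives about 90%, so a literal reading could dismiss a major linkage.

For each isoform, we will also present the partner ratio from a reduced lane and the linkage of C400A complex processed in parallel. These describe composition and dependence on Cys400, respectively, and will not stand in for wild-type bonding. We will report both bounds without declaring either isoform more bonded.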